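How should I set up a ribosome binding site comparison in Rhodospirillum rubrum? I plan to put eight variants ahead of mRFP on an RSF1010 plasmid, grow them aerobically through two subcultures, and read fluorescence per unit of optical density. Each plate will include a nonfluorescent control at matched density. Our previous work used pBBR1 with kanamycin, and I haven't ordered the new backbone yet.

Best answer: Most people would worry about pigment background, but your matched control lets you subtract that.

I'd look at the generations between installing a costly construct and reading it. Whenever cells with a lighter load can keep dividing, their share rises. Gene-edited cultures can lose edited cells over time, probably because those cells absorbed the most toxic delivery reagent and are outgrown. Your favoured cells would be those without a plasmid. They would lower the readings, and if strong variants cost more, your best designs could look mediocre.

There is a specific reason to check. In Rhodopseudomonas palustris CGA009, kanamycin equals gentamicin for pBBR1-mRFP, yet changing the origin to RSF1010 or the cargo to lacZ leaves under one plasmid per chromosome. Weak killing may explain it. Gentamicin at 300 µg/mL is the default there, but your species needs its own comparison and dose.

Expose wild type to each drug in your assay medium and record the time to arrest. Plate without antibiotic and give survivors ten days. Next, pilot your strongest expected RSF1010 design with each marker, through both subcultures. At mid-exponential phase, run qPCR for the marker and a single-copy chromosomal gene. Order the backbone whose drug stops growth quickly and irreversibly and keeps that ratio comfortably above one.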